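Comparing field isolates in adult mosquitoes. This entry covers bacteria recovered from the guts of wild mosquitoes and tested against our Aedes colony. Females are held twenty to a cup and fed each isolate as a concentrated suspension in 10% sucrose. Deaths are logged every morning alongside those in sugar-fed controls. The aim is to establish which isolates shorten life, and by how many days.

1. **Give every cup, controls included, a separate cotton feeder of sterile water.** When the suspension is the only drink, water restriction contributes to death. A mild isolate can lose a week or more of host survival this way and a harsh one just days, making them look alike. Sugar controls hide this because their food supplies clean water.
2. **Space the feeders apart and change the water daily.** This limits wicking and contamination. Renew all sugar together, and give exposed cups no clean sugar, which would let them skip the dose.
3. **Duplicate every treatment without water, using the same cohort.** Evidence for the effect's size is narrow, so measure it for each isolate. If space is short, drop these duplicates first.
4. **Plate about six spare guts per group on selective agar at 24 to 48 hours, and again later.** Water may lower bacterial loads. Initially require four positives, and none in controls.
5. **Report both conditions and their difference in median survival.** Test the isolate-by-water interaction, allowing for cup and cohort, because isolates may benefit unequally.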